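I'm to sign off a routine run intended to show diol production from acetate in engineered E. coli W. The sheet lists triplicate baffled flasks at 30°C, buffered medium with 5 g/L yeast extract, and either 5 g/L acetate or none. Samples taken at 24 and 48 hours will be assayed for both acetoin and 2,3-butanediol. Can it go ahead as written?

Most people would ask about the shifting ratio of the two products, but we measure both, so I can add them.

I'm less comfortable that the unfed control still has plenty to eat. Wherever the surroundings already drive a response, a further input can seem to do nothing. A mild immune mutation in mice can be missed this way: gut microbes probably mask it by inducing the same signal in normal animals, and germ-free housing uncovers it.

For us, the extract sets that high baseline. Both sets of flasks could grow nicely and reach almost equal titers, and we might write off a working pathway. The control is correct, but no arithmetic will make those cells produce more from acetate.

I'll send the sheet back with a new recipe: well-buffered mineral medium, trace metals, vitamins and 0.88 g/L aspartate at the start only. I'll recommend the host lacking ldhA and adhE, worthwhile even in baffled flasks. We'll inoculate washed cells at OD600 0.5 and still subtract the acetate-free set, since aspartate gives some background of its own.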